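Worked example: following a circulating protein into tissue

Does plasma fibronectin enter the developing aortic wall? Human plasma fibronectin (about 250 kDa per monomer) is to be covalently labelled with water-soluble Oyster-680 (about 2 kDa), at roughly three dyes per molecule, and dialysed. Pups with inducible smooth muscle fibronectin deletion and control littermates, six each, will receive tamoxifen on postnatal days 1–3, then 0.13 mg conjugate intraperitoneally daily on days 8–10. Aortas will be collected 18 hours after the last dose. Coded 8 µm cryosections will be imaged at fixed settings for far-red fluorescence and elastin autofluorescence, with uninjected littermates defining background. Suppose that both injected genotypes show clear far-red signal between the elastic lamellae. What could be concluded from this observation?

Your images detect dye, so the first question is whether it still marks fibronectin. Covalent attachment and dialysis should leave little free dye, and a small water-soluble dye should largely clear over 18 hours and wash out during processing. Residual dye or released breakdown products are therefore unlikely to produce clear interlamellar signal. Uninjected littermates account for tissue autofluorescence, which is weak in the far red.

The label could also alter the protein, but three dyes add only about 1–2% to its mass, and their hydrophilicity makes dye-driven sticking to elastin unlikely.

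Passive leakage might carry fibronectin into the wall, as it could other plasma proteins. That would still be entry, so it matters only if you claim selective uptake. Signal in control pups also shows that entry does not require damage caused by the deletion.

You can reasonably conclude that injected plasma fibronectin, absorbed from the peritoneum into the circulation, reaches the developing aortic media and is present there 18 hours after the last dose, with or without smooth muscle fibronectin deletion. This supports the same route for endogenous plasma fibronectin. It does not by itself establish selective transport, assembly into fibrils or functional replacement of the locally made protein.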